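The calcium dye Fura-2 is excited at two wavelengths, and one signal is divided by the other. This supposedly cancels fading, but the signals can fade at different rates. The ratio then drifts while calcium stays still, distorting both peaks and recovery.

Chemists meet something similar when detecting chlorine through its reaction with lead-containing ions. Phosphorus depletes those ions more than it reduces the chlorine signal, probably because the resulting ions still react. Dividing by the original ions overestimates chlorine. In both cases, the reference has a response of its own.

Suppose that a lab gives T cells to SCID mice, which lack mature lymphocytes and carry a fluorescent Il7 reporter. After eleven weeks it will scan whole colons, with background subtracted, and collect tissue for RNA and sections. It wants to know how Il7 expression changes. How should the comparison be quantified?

The customary divisor, β-actin RNA, is as exposed to treatment as the second wavelength or the lead ions. Much of it comes from the Il7-producing epithelium, which T cells may shrink. The scan would register that loss while qPCR largely cancelled it, and one sound assay might be dismissed. Unlike dye drift, however, this discrepancy holds biology worth keeping.

In Rag-deficient mice, T cells can lower reporter signal yet raise Il7/β-actin, probably by consuming IL-7 and relieving its repression of its own gene. Labs report mixed results, and this strain and reporter need their own check. Report total fluorescence and normalised mRNA separately, and estimate epithelial cell number from crypt counts and sections. Divide the fold change in fluorescence by the fold change in cells. That rough per-cell value should move in the same direction as qPCR.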